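A microbiologist would naturally assume that deleting a bacterium's restriction–modification locus reveals how much foreign DNA it excludes. But losing the locus's methylating enzyme can awaken another nuclease. Incoming DNA is still destroyed, and the deleted defence looks feeble.

Cell biologists meet something similar on removing AP-1, which sorts proteins leaving the Golgi. Cargo drains away through apparently unsorted tubules, so export looks normal or only partly slowed. Both measurements record an outcome without identifying what produced it.

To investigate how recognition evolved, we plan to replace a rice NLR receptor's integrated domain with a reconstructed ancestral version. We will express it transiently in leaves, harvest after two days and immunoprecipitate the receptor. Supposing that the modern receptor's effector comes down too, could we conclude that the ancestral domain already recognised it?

| Case | Removed | Readout | Other source |
|---|---|---|---|
| Bacterium | Restriction locus | DNA exclusion | Awakened nuclease |
| Golgi | AP-1 | Cargo exit | Tubules |
| Receptor | Modern domain | Effector band | Remaining receptor |

We could not. An original effector can associate with the remaining receptor while neither binding the replacement domain detectably nor activating anything. Crediting that band to the ancestor would date recognition too early.

In the bacterium, deletion creates the substitute, so a smaller change is needed. Here, removing the entire domain is what exposes it. Join the flanking domains and run that construct beside the modern and ancestral receptors from the first blot. Test the purified ancestral domain by calorimetry, and score cell death with the helper NLR, including no-effector and no-helper controls. A band that survives deletion, without binding or death, indicates unproductive association elsewhere. Claim recognition only if the effector activates the chimera.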